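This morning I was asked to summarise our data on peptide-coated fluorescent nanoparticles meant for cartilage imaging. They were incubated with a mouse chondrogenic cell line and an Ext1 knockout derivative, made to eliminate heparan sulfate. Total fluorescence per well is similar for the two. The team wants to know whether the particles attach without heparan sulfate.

I first need to know whether every knockout cell actually lacks it. Deficient CHO stocks can be overtaken by positive cells within weeks, even at early passage. I can't assume our mouse line behaves likewise, but any unedited cells would narrow the difference invisibly in whole-well readings.

I'll repeat the binding with same-day anti-heparan sulfate flow cytometry, looking for a positive parent and a wholly negative knockout. If the knockout is mixed, I'll isolate single-cell clones and retest a confirmed negative one. Until then, my summary will say that the question remains open.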